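Anyone scanning a mouse an hour after injecting the contrast agent Fenestra LC might decide that its pancreatic tumour cannot take up the material. They would be wrong. By an unknown mechanism, spontaneous tumours collect it overnight and remain patchily bright for days.

A reproductive biologist could be equally misled by mice whose defective uteri ignore an implantation signal on the customary day. Their weak progesterone response has postponed readiness, and a day later the signal lets embryos attach. Tumour and uterus both have a capacity that the standard appointment comes too early to reveal.

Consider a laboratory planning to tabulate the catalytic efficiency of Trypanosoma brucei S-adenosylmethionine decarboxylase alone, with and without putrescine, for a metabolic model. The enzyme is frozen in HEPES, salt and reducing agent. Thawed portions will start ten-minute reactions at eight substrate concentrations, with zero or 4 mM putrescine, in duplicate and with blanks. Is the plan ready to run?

The model needs a settled value, while the experiment samples the moments just after a change. Where settling is slow, every replicate falls short together. Putrescine's effect, like contrast in the tumour, may have scarcely begun to build, and substrate, like the implantation signal, would reach an unprepared recipient. The model would inherit too weak an effect of putrescine.

One step is therefore missing. This enzyme's activation appears to be gradual even at millimolar concentrations, although neither the cause nor the size of the resulting error is established. The laboratory should first keep the enzyme in capped tubes for about two hours at 37°C, one set with 4 mM putrescine and one with buffer. The unstimulated rate is reportedly unaffected. Reactions should then be started with a small volume of warm substrate, without letting the putrescine concentration fall.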